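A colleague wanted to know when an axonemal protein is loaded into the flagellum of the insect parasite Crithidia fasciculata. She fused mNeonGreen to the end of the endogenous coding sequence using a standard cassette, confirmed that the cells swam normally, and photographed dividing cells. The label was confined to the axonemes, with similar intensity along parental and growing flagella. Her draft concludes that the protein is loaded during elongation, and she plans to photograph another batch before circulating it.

The images establish that this fusion can enter an elongating flagellum. Extending that to the native protein takes a different construct, and another batch would carry any bias present in the first.

In Trypanosoma brucei, a protein that normally accumulates in mature flagella can lose that asymmetry when tagged at its C-terminus, yet still reach the axoneme. Standard cassettes replace the 3′ untranslated region (UTR), a major site of regulation in trypanosomatids, and the tag may also interfere with contacts that delay loading. Swimming is a poor check, because many proteins inside the doublets are individually dispensable for it. The evidence is qualitative, limited to one complex and silent on mechanism, so she should test her own protein as follows.

1. Above all, build an N-terminal line that preserves the native 3′ UTR, and note which UTR each construct replaces. Keep mNeonGreen, since a slowly maturing fluorophore can make an early protein seem late at either terminus.
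2. Select cells with two flagella whose ages can be assigned, using stages when the new one is plainly shorter.
3. Subtract background from each flagellum's total signal and divide by its length. Divide the new value by the old, setting aside cells with barely detectable labelling overall.
4. Plot these ratios against new flagellum length, one panel per line. Values around one in both support her conclusion. An excess in the old flagellum with only the N-terminal tag suggests concealed late loading. An excess in the new flagellum also needs checking.
5. If the panels conflict, examine wild-type cells with an antibody, or by electron microscopy if the protein forms a recognisable structure. N-terminal tagging usually replaces the 5′ UTR and can itself mislead. A C-terminal fusion keeping the native 3′ UTR would help distinguish altered regulation from physical interference.

Meanwhile, the draft should state that later loading of the untagged protein remains possible.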